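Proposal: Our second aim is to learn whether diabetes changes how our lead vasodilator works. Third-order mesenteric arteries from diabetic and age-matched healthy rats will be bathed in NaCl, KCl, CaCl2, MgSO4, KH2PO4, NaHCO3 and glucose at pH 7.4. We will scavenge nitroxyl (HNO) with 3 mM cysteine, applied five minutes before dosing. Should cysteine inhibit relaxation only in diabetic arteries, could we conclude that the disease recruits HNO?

Review: The claim requires a negative result in one group to be as trustworthy as a positive result in the other, yet nothing shows that both groups can give a positive. When an assay's sensitivity varies with the sample and the medium, one unchanged mechanism can appear to switch on and off.

The vulnerable result here is the healthy group's, because the listed buffer has no metal chelator. Trace copper probably converts HNO to nitric oxide, which goes on relaxing the vessel, although this has not been demonstrated. HNO would be underestimated in health, and its apparent arrival credited to diabetes.

The proposed pattern can occur with Angeli's salt itself, a known HNO donor. In chelator-free Krebs, 3 mM cysteine added minutes earlier can inhibit it clearly in diabetic arteries and undetectably in healthy ones. Superimposed healthy curves would therefore be uninformative.

Please include EDTA, which restores the inhibition, starting at 26 µM in all buffer. Add Angeli's salt curves, with and without cysteine, to both groups, and require inhibition in each before comparing them. Report changes in pEC50 and maximal relaxation with confidence intervals, counting a decrease in either. Describe any inhibition as support for HNO rather than proof, since cysteine can also inhibit sulfide donors.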